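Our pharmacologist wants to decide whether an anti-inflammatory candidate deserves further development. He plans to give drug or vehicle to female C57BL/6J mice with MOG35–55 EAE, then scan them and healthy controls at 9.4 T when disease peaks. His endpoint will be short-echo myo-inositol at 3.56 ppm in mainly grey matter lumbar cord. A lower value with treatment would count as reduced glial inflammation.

This endpoint could credit the drug with an effect on glia when it had changed glycine. Glycine supplies much of that cord signal, and its fitted value grows by about 30% at peak EAE. Myo-inositol cannot be estimated reliably in most sick mice, so its own rise remains possible. He should fit both compounds, compare residuals with and without glycine, and check the correlation between estimates. Unless glycine improves the fit and separates reliably in every arm, he should report their sum. The development decision should wait for tissue evidence of reduced inflammation.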